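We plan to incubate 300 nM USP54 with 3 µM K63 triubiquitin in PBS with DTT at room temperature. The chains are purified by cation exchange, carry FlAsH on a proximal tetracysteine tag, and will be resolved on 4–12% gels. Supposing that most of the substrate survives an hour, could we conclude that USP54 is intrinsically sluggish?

You would be measuring a modified substrate and drawing a conclusion about the natural one. A group attached for detection has chemistry of its own, and if it acts on the enzyme, its effect becomes part of the measured rate.

Here that group is FlAsH, which is known to impair USP54. It is a thiol-binding arsenical, so it may attack the catalytic cysteine or zinc sites, though that is unproven. Your rate will read low, and you could call a capable enzyme sluggish.

So no, that conclusion wouldn't follow, and there is no correction factor to rescue it. Rebuild the chains with a single cysteine in a short C-terminal tail on the proximal ubiquitin. Label for an hour with 1.1 equivalents of TAMRA–maleimide, quench with 5 mM DTT and remove free dye. Before adjusting the enzyme concentration, digest labeled and unlabeled chains side by side, and check by Coomassie that they disappear equally fast.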